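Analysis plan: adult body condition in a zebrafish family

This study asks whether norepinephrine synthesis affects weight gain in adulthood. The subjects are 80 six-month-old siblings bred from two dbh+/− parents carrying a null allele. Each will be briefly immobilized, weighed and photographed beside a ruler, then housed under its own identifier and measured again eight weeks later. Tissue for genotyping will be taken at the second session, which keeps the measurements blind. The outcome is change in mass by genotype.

About twenty of these fish will be dbh−/− adults, and they will be anesthetized twice before anyone knows which they are. Such fish often die after tricaine at the conventional 0.16 mg/ml, but survive 0.08 mg/ml. A conventional first session could therefore remove much of the mutant group, and their scarcity at week eight could be mistaken for poor natural survival. Smooth recoveries early in the session would offer little assurance, because most siblings are not homozygous.

Both sessions will accordingly use 0.08 mg/ml for every subject from the outset. The bath will contain 8 ml of buffered 4 mg/ml stock and 392 ml of system water.

The operator will immerse one animal at a time and wait for loss of balance and no response to a gentle tail pinch, with regular breathing preserved. Weighing, photography and, at the second session, clipping will follow immediately. The schedule will allow for longer induction, and the concentration will stay fixed. An animal that remains reactive will be allowed to recover without the procedure, and an alternative will be agreed with the veterinarian.

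Recovery will take place in fresh system water, with the gills irrigated if ventilation becomes irregular. Time to normal swimming will be logged, followed by inspections that afternoon and the following morning.

Tissue will be saved from every fish found dead, so that all 80 receive a genotype. Before analyzing growth, we will compare mortality and recovery time among genotypes and check the homozygote total against 80/4 = 20, with standard deviation √(3 × 80/16) ≈ 3.9. Mutant deaths clustered after a session will be treated as probably procedural. Mass change will then be modeled on genotype, sex and starting mass.

Support for this dose is limited to one laboratory's fin clipping experience and does not establish safety for repeated or prolonged exposure. We will review first-session recoveries before proceeding. Subjects will not be set up to breed, since mating also occasionally ends in the death of homozygotes.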